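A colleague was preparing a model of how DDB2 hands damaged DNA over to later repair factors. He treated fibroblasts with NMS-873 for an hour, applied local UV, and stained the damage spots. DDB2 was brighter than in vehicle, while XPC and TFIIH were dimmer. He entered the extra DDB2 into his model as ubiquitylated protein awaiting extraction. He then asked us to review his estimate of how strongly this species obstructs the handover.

The estimate needs new inputs, because brighter DDB2 spots do not establish more ubiquitylation. Prior p97 inhibition, like proteasome inhibition, can suppress the UV-induced burst, probably by draining free ubiquitin. The retained DDB2 may carry less ubiquitin, and impaired XPC modification could contribute to the recruitment defect.

Results differ between laboratories, so he should check his fibroblasts directly. He should harvest vehicle and pretreated cells with and without 30 J/m² UV-C at 15 minutes, using denaturing lysis and nuclease. After pulldown, he should divide ubiquitin by recovered DDB2 and normalize to unirradiated vehicle. Reduced XPC ubiquitylation together with reduced free ubiquitin would support depletion.

To estimate the effect of retention, he should rescue DDB2 knockout cells with either wild type or the ubiquitylation-deficient version lacking the first 40 residues. Once he has confirmed ligase assembly and XPC modification, he can fit the model to their drug-free residence and recruitment data. Adding NMS-873 to the mutant will then expose drug effects that his current model wrongly assigns to ubiquitylated DDB2.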